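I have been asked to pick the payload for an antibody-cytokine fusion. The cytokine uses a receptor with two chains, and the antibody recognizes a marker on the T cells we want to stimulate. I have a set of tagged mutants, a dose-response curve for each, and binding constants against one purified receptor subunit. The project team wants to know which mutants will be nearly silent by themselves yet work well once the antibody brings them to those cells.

Numbers like mine come from mutating a receptor contact, testing that contact in isolation, and watching signaling drop. The drop could mean that the cytokine no longer catches the cell. It could also mean that it catches the cell through one chain and then struggles to engage the second. My tables could look the same either way. An antibody can stand in for the catching, but it has little to give a mutant that is already held there, and such a mutant may also be lost to bystander cells.

So I need to know who still binds when the whole receptor is present. I will stain cells bearing both chains with each mutant and wild type, using the shared tag for flow detection. Roughly 10 pM to 1 µM should do, provided wild type saturates. Receptor-negative cells give me the background to subtract, and activated T cells give confirmation. The targeting antibody stays off for now because its binding would swamp the answer.

I will shortlist mutants that bind far less yet signal when pushed. Weak signalers with normal binding go to the bottom.

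This reasoning comes from limited IL-12 work and may not carry over to every cytokine, so the shortlist needs a direct test. I will pair each targeted fusion with an irrelevant-antibody twin, titrate widely enough to capture wild-type and untargeted potency, and divide the twin's EC50 by the targeted EC50. A real gain should be missing on marker-negative reporters and should wane under increasing free blocking antibody.

To establish cis action, I will pool equal numbers of dyed marker-positive and undyed knockout activated T cells for a 30-minute stimulation. Only the former should show the relevant phospho-STAT above control. Last, I will count marker and receptor with calibration beads and saturating antibodies, checking that the reporters' ratio approximates that on T cells from tumors.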